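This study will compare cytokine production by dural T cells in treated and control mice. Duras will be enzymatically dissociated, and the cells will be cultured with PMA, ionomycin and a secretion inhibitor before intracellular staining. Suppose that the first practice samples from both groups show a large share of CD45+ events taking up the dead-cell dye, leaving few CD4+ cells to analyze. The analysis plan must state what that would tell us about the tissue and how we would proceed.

We will not take that result as evidence that the dura held few or dying T cells in the animal. Immune cell viability is substantially lower in stimulated mouse dural suspensions than in dura stimulated whole and digested later. The order probably accounts for this, although that is not established. Gating out dead events cannot restore missing cells, so we will examine the preparation before comparing treatments.

1. We will assign a few matched duras to each order and process them on one day with identical reagents. Both arms will have unstimulated controls.

2. Stimulation will last 4 hours at 37°C in 5% CO₂. The medium will be RPMI with 10% fetal calf serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and monensin at 1:1,000.

3. Digestion, whether it comes first or second, will last 30 minutes at 37°C. Each dura will receive 1 mL RPMI with 2% fetal calf serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.

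4. Cells left in the medium around whole duras will be returned to the corresponding digest before staining and counting.

5. We will add counting beads and calculate live CD4+ yield as live CD4+ events multiplied by beads added, divided by beads acquired. Yield and cytokine signal above the unstimulated control will govern the choice, with percent viability reported alongside.

6. A higher live fraction without a higher yield will suggest that dead cells were removed during processing. Better survival with dimmer cytokines will not justify switching, as it may reflect poorer access of stimulant or blocker, or cytokine escaping during digestion.

If whole stimulation increases yield and at least preserves signal, we will use it for both treatment groups. If the orders perform alike, we will pick one and use it throughout. If suspensions do better, we will retain the original workflow.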